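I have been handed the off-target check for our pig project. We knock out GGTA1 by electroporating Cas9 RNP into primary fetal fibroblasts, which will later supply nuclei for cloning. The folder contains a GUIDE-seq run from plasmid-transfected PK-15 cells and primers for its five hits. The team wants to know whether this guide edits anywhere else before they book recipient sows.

What would five negative amplicons tell me? They would clear five loci and nothing more. Plasmid usually causes more stray editing overall, but that doesn't make its sites a complete list for RNP. An infrequent break may never capture a tag, and fibroblast chromatin or repair might favor other loci.

So I need a second source of candidates. I'll search the pig genome for PAM-adjacent matches with at most three mismatches across the 19 bases nearest the PAM. All of those join the five hits, whatever they did in PK-15.

The essential step is sequencing the entire set deeply in the fibroblasts themselves, at our working RNP dose. Unedited cells from the same fetus will give each amplicon's background, and another fetus will test any faint signal. Confirmed editing would send me to high-fidelity Cas9, followed by another look at those loci, knockout efficiency and survival.

The evidence for such misses is slim and comes from human cells, so this panel is my own check. My summary will give the detection limit and note that short amplicons overlook large deletions and rearrangements.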